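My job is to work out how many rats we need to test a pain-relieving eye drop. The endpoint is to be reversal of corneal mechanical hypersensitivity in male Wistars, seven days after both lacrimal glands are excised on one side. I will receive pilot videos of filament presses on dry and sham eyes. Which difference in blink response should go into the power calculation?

Ordinarily I'd use the difference in presses with any blink, but that could size the experiment around hypersensitivity we haven't shown. At seven days these dry eyes blink less than sham during pressure, and their frequent release blinks lift the pooled score above it.

I'll score pressure and release separately, then compare eyes with and without release blinks. If the comparisons agree, I'll state my rule and calculate. If they conflict, I'll send the team both and won't treat the pooled difference as hypersensitivity for the drop to reverse.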